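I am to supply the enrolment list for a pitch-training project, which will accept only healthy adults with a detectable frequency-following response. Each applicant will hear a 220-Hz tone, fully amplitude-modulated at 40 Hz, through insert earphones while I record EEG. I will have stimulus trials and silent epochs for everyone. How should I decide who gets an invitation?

Screening at 220 Hz alone could turn away eligible people, since healthy listeners occasionally pass only at the upper sideband, 260 Hz. The evidence is slim, but it concerns this tone. I'll fix my targets beforehand at 180, 220 and 260 Hz, dropping any mains harmonic. I'll run the whole rule on separate, matched silence and tighten it if false positives exceed my intended rate. Peaks that survive clamping the earphone tube won't count, because stimulus leakage contains sidebands too. Anyone who then passes at the carrier or a sideband gets invited.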